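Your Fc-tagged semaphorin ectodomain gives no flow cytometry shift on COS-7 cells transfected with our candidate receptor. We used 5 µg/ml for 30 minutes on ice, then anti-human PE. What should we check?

First check that the receptor reaches the cell surface, as poor surface expression is the likeliest problem. Your staining conditions are reasonable for a high-affinity interaction. Stain live cells for an extracellular tag or epitope, and gate on a cotransfected GFP, since a small positive population is easily missed. Harvest at about 48 hours with EDTA, because trypsin can remove the receptor. If expression is poor, try 293T cells or a different signal peptide.

In the same experiment, include cells expressing a known receptor for this semaphorin, with Fc alone and mock-transfected cells as negatives. This is the most informative control, because binding there clears both the fusion and the secondary.

If that positive control fails, confirm that the PE antibody recognises human IgG Fc, using protein A beads loaded with the fusion. An antibody against Fab or light chains will miss it. Then run the fusion on reducing and nonreducing gels to check for an intact dimer, and try a fresh aliquot. Class 3 semaphorins are particularly prone to furin cleavage, which can separate the sema domain from a C-terminal Fc.

If the control binds and your candidate is on the surface, suspect weak affinity. Titrate up to about 50 µg/ml, and precluster the fusion with the anti-Fc PE for 30 minutes, at roughly two parts fusion to one part antibody by mass. Stain for an hour in buffer containing calcium and magnesium, wash quickly in the cold, and read promptly. Treat the Fc control identically, since clustering also raises background.

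A missing coreceptor is the other real possibility. Most class 3 semaphorins need a neuropilin to engage plexins, so compare neuropilin alone with neuropilin plus your candidate.

Should flow remain negative, try an alkaline phosphatase fusion on adherent cells, which is sensitive and avoids harvesting. A negative there too, with working controls, argues against the candidate being a standalone binding receptor.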